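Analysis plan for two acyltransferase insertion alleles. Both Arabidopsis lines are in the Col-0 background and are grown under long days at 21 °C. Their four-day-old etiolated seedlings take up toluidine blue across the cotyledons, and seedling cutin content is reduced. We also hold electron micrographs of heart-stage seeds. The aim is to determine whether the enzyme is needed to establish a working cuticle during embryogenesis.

The primary test will be toluidine blue staining of embryos removed from the seed after full expansion and before drying. Our seedling result cannot answer the question, because a barrier that was adequate in the seed may give way after germination. Cutin content and micrographs cannot answer it either, as both can look normal in a permeable mutant.

**Staging.** This has the greatest influence on the outcome. Wild-type permeability only begins to decline around mid torpedo, although the cuticle appears unbroken by heart stage. Early sampling would therefore mask a difference or turn a growth delay into an apparent defect. We will mark flowers at opening and stain Col-0 at successive ages to find when immature embryos fill the seed and largely exclude dye. Siliques of that age will be harvested in parallel from Col-0, both alleles and, if available, a control with established embryonic leakage. Stage will be verified in every genotype.

**Procedure.** Embryos will be released with fine forceps under a dissecting microscope. Injured specimens will be discarded, and the others will be carried in small baskets to prevent further damage. Baskets will spend one minute in 0.05% (w/v) toluidine blue containing 0.4% (v/v) Tween 20, followed by five rinses in excess tap water. Stained and undyed samples of each genotype will be photographed.

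**Outcomes.** We will report the proportion stained and the extent of staining, with malformed embryos listed separately. Sampling will be generous, because half or slightly fewer may show a true defect. Substantial Col-0 staining will suspend interpretation until stage and dissection have been checked.

**Interpretation.** For a matched comparison, stratified seeds will receive six hours of light and four days of darkness, then one minute of flooding with the same stain and a gentle rinse. Leakage at both stages will support an embryonic requirement, whereas seedling leakage alone will point to later failure. Conclusions will be limited to visually scored uptake of one hydrophilic dye.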